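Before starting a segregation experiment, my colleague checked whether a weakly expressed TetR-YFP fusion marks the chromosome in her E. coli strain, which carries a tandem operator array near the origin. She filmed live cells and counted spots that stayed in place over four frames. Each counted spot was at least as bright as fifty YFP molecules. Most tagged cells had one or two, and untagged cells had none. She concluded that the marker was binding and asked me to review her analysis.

Her conclusion is reasonable. An untagged baseline misleads when spots are barely detectable, because free fluorophore can then appear immobile in around 30% of cells. That effect varies between laboratories, so anyone counting such dim spots should check it with fluorophore alone from the same promoter, adding non-replicating cells and copy-number standards for claims about forks.

Here, however, every counted spot holds the light of at least fifty molecules. A few free molecules that briefly appear stationary cannot supply that, whereas an occupied array readily can. She should keep her counts and begin the segregation experiment.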